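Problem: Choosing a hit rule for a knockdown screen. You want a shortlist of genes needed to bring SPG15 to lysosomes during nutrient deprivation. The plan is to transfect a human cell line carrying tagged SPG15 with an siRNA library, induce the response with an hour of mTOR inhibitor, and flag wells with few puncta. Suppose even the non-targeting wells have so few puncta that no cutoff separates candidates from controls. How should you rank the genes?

Change the induction to real starvation before ranking anything. In cultured human cells, starvation recruits the AP-5/SPG11/SPG15 complex to lysosomes, but Torin1 and rapamycin strip it to below fed levels. Sparse puncta in drug-treated controls are therefore expected, and no cutoff will turn those wells into a screen for starvation-driven recruitment.

Wash the screening wells three times and leave them in PBS containing calcium and magnesium for 1 h at 37°C. Give each knockdown a matching fed well. Keep some non-targeting wells in medium with 250 nM Torin1 as a separate perturbation. Stain mTOR with SPG15, and use LAMP1 in parallel to locate lysosomes. Starved controls should gain SPG15 puncta and lose lysosomal mTOR, while drug controls should lose SPG15 puncta and retain mTOR.

Count puncta at a fixed threshold in unsaturated images, using at least 20 cells per condition and three replicates. Avoid total fluorescence, since freed protein can brighten cells. Calculate starved minus fed counts for each knockdown, and shortlist the genes whose gain falls furthest below that of the non-targeting controls.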